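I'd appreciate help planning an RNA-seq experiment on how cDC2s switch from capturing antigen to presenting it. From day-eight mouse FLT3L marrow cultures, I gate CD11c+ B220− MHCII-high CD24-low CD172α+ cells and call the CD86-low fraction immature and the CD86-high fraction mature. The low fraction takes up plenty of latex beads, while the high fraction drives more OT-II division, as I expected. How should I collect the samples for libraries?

Your use of CD86-low to mean immature stands out. It enriches CD115+ CX3CR1+ DC-lineage precursors, which can already fill half of that parent gate. They engulf beads readily, prime weakly and carry macrophage-like transcripts, so your apparent maturation signature could largely reflect different cell populations.

Stain on ice for CD115, CX3CR1 and CD83, with fluorescence-minus-one controls. Select CD115− CX3CR1− cDC2s first, then collect CD83− as immature and CD83+ as mature. Sequence the precursors separately. Repeat both functional assays, expecting true immature cDC2s to capture modestly and prime strongly.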